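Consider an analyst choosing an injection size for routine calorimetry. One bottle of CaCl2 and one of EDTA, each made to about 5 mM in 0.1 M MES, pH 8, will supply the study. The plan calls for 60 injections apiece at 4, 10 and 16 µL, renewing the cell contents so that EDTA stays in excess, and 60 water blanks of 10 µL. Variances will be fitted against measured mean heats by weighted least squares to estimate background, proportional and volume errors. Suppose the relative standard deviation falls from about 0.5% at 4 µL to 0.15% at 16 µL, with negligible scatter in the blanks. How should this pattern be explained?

Let's turn the percentages into absolute amounts. At 5 mM, 4 µL delivers 20 nmol of calcium and 16 µL delivers 80 nmol. Taking roughly 20 kJ/mol, we get heats near 400 and 1,600 µJ, with standard deviations near 2.0 and 2.4 µJ. The signal quadruples while the scatter barely moves.

Could inaccurate concentrations contribute? Every injection comes from the same bottle, so a 2% error in calcium shifts all the reaction heats by 2% and adds no scatter. We fit against measured heats, so the nominal concentration drops out, and the exact EDTA concentration hardly matters while it is in excess.

Does anything run out? A cell of roughly 1.4 mL holds 7 µmol of EDTA against 0.08 µmol of calcium per large injection, and we renew it. MES at pH 8 looks more worrying, being about two units above its pKa. But binding releases about one proton per calcium, and nearly all of the 100 mM MES is in the form that accepts protons. A few millimolar of released acid lowers the pH by several tenths, while binding stays tight and EDTA stays mostly monoprotonated. Any change in heat would be a slow drift that wouldn't favour larger injections.

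That leaves constant background noise or constant volume error. With one titrant concentration, both give a fixed scatter in heat, so we need the blanks to separate them. Misdelivering a little water produces almost no heat, whereas baseline noise would still appear. Our quiet blanks therefore point to delivery.

We should read the pattern as a nearly fixed volume error of about 0.02 µL per injection, since 0.5% of 4 µL is 0.020 µL and 0.15% of 16 µL is 0.024 µL. The small excess at 16 µL is consistent with a proportional error of roughly 0.09%, added in quadrature. Larger injections are more precise because the same delivery error is a smaller share of the dose, making 16 µL the most precise of these choices.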